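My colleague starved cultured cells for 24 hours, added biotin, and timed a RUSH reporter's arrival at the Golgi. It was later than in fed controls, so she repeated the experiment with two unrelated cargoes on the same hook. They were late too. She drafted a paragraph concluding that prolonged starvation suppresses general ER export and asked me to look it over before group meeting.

The conclusion goes beyond the evidence. She changed the cargo but kept the release mechanism, so every measurement includes biotin uptake and unhooking. Starvation could delay all three through those steps alone. After long starvation, RUSH can stay slow while other export assays look normal.

I recommended timing a cargo held in mutant FKBP aggregates, released by 50 µM synthetic ligand (SLF) in the cells' own medium. She should also follow an endogenous protein that needs no release. With ERGIC-53 tagged at its native locus, she can align new peripheral puncta at appearance and use their initial brightening slopes as an export proxy.

Each assay needs fed, 2-hour and 24-hour groups, with the short starvation checking that it can detect slowing. She should report separate starved-to-fed ratios with confidence intervals, and keep her conclusion only if all three approaches show slowing at 24 hours.

If only RUSH slows, either release or cargo sorting could be responsible. Putting one cargo in both release systems is a sensible but untested check. A delay that follows the release system would suggest an artefact.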